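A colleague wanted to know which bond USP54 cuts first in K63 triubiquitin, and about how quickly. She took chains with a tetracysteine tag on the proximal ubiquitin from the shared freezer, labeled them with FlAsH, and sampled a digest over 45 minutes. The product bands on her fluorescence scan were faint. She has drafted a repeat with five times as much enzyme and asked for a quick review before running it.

The repeat should wait, because FlAsH impairs USP54. Extra enzyme could give convincing bands while hiding a rate that reads low. There is no established correction factor, and desalting may not help, since it is unclear whether free or bound dye is responsible.

She should rebuild the chains with a proximal ubiquitin whose final glycine is replaced by a short tail containing one cysteine. Labeling takes 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for an hour at room temperature. She should then quench with 5 mM DTT and remove the dye by dialysis and size exclusion.

The enzyme concentration should be chosen on unlabeled chains, starting from 300 nM USP54 and 3 µM substrate. Before adjusting it further, she needs to digest labeled and unlabeled chains identically and compare them by Coomassie.

If they agree, the early fluorescent product identifies the bond: monoubiquitin means proximal cleavage, and diubiquitin means distal cleavage. Fitting the fraction of triubiquitin left to exp(−k_obs·t) gives her an apparent rate.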